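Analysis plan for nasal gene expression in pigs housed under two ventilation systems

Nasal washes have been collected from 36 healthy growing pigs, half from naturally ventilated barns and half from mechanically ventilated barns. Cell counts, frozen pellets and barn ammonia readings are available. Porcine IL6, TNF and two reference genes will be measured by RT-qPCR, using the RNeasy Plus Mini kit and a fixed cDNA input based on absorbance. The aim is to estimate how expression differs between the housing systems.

A hasty analysis would treat equal absorbance as equal RNA and could mistake underloaded reactions for weak expression. Nasal washes contain bacteria that probably resist lysis buffer, so their DNA can bypass the gDNA eliminator and be measured as RNA. Reference genes can offset unequal loading but cannot recover scarce transcripts that drop below detection. Repeated DNase digestion would cost RNA quality, so we will disrupt the bacteria ahead of the column.

Each extraction will follow these steps.

1. Approximately one million cells will receive 350–600 µL of Buffer RLT Plus, including an allowance for bead retention.
2. The tube will be vortexed for 5 minutes with a blend of 0.5 and 1.0 mm ceramic beads. Shredding will not be accepted as a substitute, because it is not designed to break bacterial walls.
3. The lysate will be cleared at 12,000 × g for 1 minute.
4. The supernatant will pass through the gDNA eliminator, and RNA will be recovered from the flow-through without DNase. If pilot material is degraded, we will consider the total RNA variant for all samples to retain fragments under 200 nucleotides.

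Existing support is slight and concerns human sputum, so a pilot will precede the main run. Pellets from both housing systems will be split and extracted with and without beads. We will screen the polymerase for bacterial DNA in no-template reactions, then apply universal bacterial primers to RNA that has not been reverse transcribed. Porcine controls cannot serve this purpose. The main run will begin only if the bead-treated extracts give no band, which we will report as undetectable bacterial DNA.

Integrity numbers will not determine inclusion, because bacterial RNA is still present. Degradation will be scored as ΔCt = Ct(long) − Ct(short), using regions of about 400 and 75 bp in one porcine housekeeping transcript with comparable amplification efficiencies. Larger scores indicate poorer RNA.

We will then compare reference-normalised expression between housing systems, accounting for barn, and report degradation scores for both groups.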